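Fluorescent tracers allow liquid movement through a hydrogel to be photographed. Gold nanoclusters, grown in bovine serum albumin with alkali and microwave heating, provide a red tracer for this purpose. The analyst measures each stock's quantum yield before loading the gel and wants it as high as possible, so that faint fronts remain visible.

Tracer brightness begins with the albumin. Specify at least 98% purity above all, and prefer material that has not been defatted, since the apparently cleaner, lipid-free protein yields slightly weaker emission.

Pure defatted albumin becomes the best option once palmitic acid is supplied at six molecules per protein. Add 23 µg per milligram of BSA, dissolved in ethanol, before or straight after making the clusters. An improvement of around one quarter is expected in solution. Its persistence in gels is untested, so run an equally aged, ethanol-matched tracer alongside.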